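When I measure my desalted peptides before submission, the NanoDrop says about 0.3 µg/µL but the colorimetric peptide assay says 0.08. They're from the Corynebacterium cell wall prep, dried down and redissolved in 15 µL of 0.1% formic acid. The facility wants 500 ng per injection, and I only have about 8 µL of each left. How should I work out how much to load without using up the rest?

I'd work from the colorimetric value, 0.08 µg/µL, and not spend more sample measuring. NanoDrop readings are unreliable at this level, and anything else that absorbs UV, including residual nucleic acid or reagents, inflates them. The colorimetric assay has its own biases, but is usually the better estimate.

On that basis, you have about 640 ng per sample, and 500 ng would take 6.25 µL, leaving too little for a repeat. If the NanoDrop were right, that volume would contain about 1.9 µg, so a small test injection is worthwhile.

1. Check your existing assay data. Make sure you applied any dilution factor, since a missed fourfold dilution would explain almost the whole gap, and that the readings sat clearly above the blank and within the standard curve.
2. Give the facility both numbers and ask whether 200 to 250 ng is acceptable. That is usually plenty for a cell wall fraction on a modern nanoflow instrument.
3. Ask them to inject 1 µL of one representative sample and compare its peptide signal with a known load of their standard digest. The two estimates predict 80 or 300 ng, which should be distinguishable. Have them look for polymer or lipid peaks too, given the lipid-rich Corynebacterium envelope.
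4. If the signal fits the lower value, inject about 3 µL, or 240 ng, which leaves enough for a second run. If it fits the higher value, about 1.7 µL gives 500 ng. Scale the other samples by their colorimetric readings.

If a test run isn't possible, I'd simply inject 3 µL. That delivers between 240 and 900 ng, which is normally workable at either end.

Ask about the autosampler's dead volume before transferring anything. If it needs more liquid, add 0.1% formic acid and increase the injection volume proportionally, so 8 µL made up to 12 µL means injecting 4.5 µL. Use low-binding vials and spin them briefly to remove bubbles.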